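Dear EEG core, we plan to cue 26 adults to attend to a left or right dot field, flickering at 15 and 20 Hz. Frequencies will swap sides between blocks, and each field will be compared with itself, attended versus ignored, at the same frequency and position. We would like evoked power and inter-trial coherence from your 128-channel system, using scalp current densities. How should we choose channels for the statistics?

Dear colleagues, unequal responses to the two frequencies are most users' first worry, but your comparison holds frequency constant.

I would think harder about narrowing a map to a few sites before knowing where the conditions differ. The customary choice, the sites with most signal, presumes that one condition is a magnified copy of the other. Should one be more widely spread, they may look nearly identical at the centre and differ mainly at the margins.

For you, that custom would favour posterior channels opposite each dot field, even with conditions pooled. You could obtain beautiful spectra there and still underestimate attention enough to doubt your cue.

The attention effect on both of your measures can lie ipsilateral to the flicker, across the midline from the response peak. Wider spread has not been established as the reason, and contralateral enhancement also happens, so we can't promise you either side.

We suggest keeping every channel in a cluster-based permutation test. We would make attended minus ignored maps for each person, keeping stimuli and measures separate, and give each electrode about seven neighbours, including links across the midline. Adjacent paired t-values of the same sign passing p < .05 are summed. We then randomly reverse the signs of people's entire maps at least 1,000 times, retaining the largest absolute sum each time. Your clusters must exceed the 95th percentile of those sums and survive correction for the several stimuli and measures.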